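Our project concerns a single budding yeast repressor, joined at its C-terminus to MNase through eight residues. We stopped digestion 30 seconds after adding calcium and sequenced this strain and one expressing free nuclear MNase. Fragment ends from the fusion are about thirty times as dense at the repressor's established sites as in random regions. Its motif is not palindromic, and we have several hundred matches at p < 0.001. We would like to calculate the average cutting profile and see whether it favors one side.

A targeted fragment end arises when the repressor occupies a site, its nuclease touches nearby DNA, and cleavage occurs before quenching. Expected counts therefore behave roughly as

count(x) ≈ depth × [occupancy × contact(x) × cutting efficiency + background(x)].

A short linker becomes a problem if contact approaches zero, as probably happens when the tagged terminus lies far from DNA. The product then vanishes despite binding, and a linker of about 33 residues is the sensible replacement. Here, thirtyfold enrichment at established sites shows that the enzyme reaches DNA. Keep the strain and analyze it normally.

To remove depth, let G be genome size and N the number of mapped fragments in each library:

S(x) = count(x) × G/N.

The free enzyme approximates the background term, giving

D(x) = S_fusion(x) − S_free(x).

Opposite motif strands would mirror each other, so flip the minus-strand sites before averaging D across 100 bp windows. Occupancy is common to both flanks of a site, so a consistent difference between their sums reflects where the nuclease can cut. A strong excess on one side indicates oriented binding. Similar sums would leave orientation unsettled.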